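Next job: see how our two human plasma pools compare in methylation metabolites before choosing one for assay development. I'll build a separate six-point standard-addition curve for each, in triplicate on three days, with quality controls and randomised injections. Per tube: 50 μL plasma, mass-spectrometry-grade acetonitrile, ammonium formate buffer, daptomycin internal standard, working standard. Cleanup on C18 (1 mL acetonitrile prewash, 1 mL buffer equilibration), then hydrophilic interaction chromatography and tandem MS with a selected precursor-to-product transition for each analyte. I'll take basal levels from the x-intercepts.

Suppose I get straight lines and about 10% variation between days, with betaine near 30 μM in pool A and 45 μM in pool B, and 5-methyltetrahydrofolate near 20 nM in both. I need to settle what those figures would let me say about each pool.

Daptomycin is a large lipopeptide, so it won't track these small polar analytes through C18 or the ion source. Could that create a false difference between pools? Each pool has its own curve, with standards added before cleanup, so native and added analyte suffer the same losses and suppression. Any constant proportional effect, including on daptomycin, scales slope and y-intercept together and leaves the x-intercept unchanged. Erratic daptomycin recovery would add scatter, and straight lines with 10% variation between days would show that this is tolerable.

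Over three days, each mean has a standard error of roughly 6%. The 15 μM betaine gap is then about five times its standard error of roughly 3 μM. For 5-methyltetrahydrofolate, I could miss a difference of a few nM.

I could therefore report about 30 μM betaine in pool A and 45 μM in pool B, roughly 50% higher, with 5-methyltetrahydrofolate indistinguishable at about 20 nM. These are ordinary plasma levels, and either pool would serve, with A offering the lower betaine background for spiking.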